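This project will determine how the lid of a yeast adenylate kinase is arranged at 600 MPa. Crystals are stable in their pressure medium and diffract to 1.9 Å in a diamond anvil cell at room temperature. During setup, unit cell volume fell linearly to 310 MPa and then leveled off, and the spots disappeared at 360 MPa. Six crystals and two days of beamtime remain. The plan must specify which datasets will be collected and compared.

Reporting 360 MPa as the limit of these crystals could understate their usable range twofold. Continuous compression may leave mixed conformers that spoil an otherwise viable lattice.

We will therefore hold a fresh crystal at 240 MPa for 12–16 hours on the first night. This is two-thirds of the failure pressure and lies within the linear region. Weaker diffraction during the hold will not be grounds for exclusion. We will not rely on recovery at 600 MPa, since order may be lost on the way.

After rechecking pressure, we will climb by a provisional 50 MPa every 5–10 minutes and collect once pressure and cell dimensions are steady.

The analysis will seek a break in volume against pressure, including any expansion. Lid coordinates and B-factors will be compared at ambient pressure, 240 MPa and 600 MPa, all in the same medium.

Support for this schedule comes from a different protein and is limited. If it fails, the second night will test another holding pressure. Unfolding or an incompatible conformer would probably defeat either attempt.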